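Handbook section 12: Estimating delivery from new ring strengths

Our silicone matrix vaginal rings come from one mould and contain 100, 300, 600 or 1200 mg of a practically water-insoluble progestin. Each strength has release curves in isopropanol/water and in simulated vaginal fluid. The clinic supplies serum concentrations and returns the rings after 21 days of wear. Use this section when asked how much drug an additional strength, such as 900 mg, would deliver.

Worn rings release into just 0.5–0.75 mL of fluid, which a poorly soluble drug can apparently saturate despite continuous absorption. Above a threshold loading, delivery then levels off, so sink-test and square-root scaling overpredict.

1. Overlay the aqueous curves, because overlap warns of this ceiling.
2. Assay returned rings and subtract residual drug from loading. Similar losses at two strengths confirm a plateau, which a closed vessel alone cannot establish.
3. Fit each sink curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Identifying the burst requires samples within eight hours.
4. Divide both rates by (1 + γ), solving for the γ that matches mean day-21 loss. Do this separately for every strength, since a shared factor cannot produce a plateau.
5. Interpolate γ and the sink parameters for the new strength, staying within the tested range.
6. Link release to a population pharmacokinetic model and predict a withheld strength, aiming within 10% for exposure and peak. This check matters because supporting evidence is thin, particularly for peaks.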